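A yeast colony can thrive on an amount of spliced RNA that barely shows on a gel. Growth needs so little product that cells with quite different splicing efficiencies grow alike. Geneticists separate them by weakening the test gene until only normal cells manage. Success at a modest task says little about reserves.

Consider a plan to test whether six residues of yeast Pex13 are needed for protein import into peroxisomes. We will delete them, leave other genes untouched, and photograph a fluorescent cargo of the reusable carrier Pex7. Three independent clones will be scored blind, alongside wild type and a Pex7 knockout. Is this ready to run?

The plan judges a process solely by its end product, which can stay constant while spare capacity drains away. Glowing peroxisomes resemble those colonies, because normal import needs only about a tenth of the usual Pex7. A real defect could pass unnoticed, and the knockout cannot warn of it.

Before calling the residues dispensable, retest with less carrier. Here it is the carrier that we weaken, leaving the reporter alone. A tetracycline-controlled RNA switch can cut Pex7 production; aim for a tenfold drop in both strains, verify it by blotting, and make sure wild type still imports. Then, at native levels, spin down the organelles and check whether the mutant has extra Pex7 stuck with them.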